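Why might deleting a gene appear to change nothing? In one mouse line, the DNA inserted to make Atf4 removable already prevents production of its protein. Animals with and without the deletion are therefore alike, although routine genotyping looks correct. Preparing a control can create the very condition it is supposed to lack.

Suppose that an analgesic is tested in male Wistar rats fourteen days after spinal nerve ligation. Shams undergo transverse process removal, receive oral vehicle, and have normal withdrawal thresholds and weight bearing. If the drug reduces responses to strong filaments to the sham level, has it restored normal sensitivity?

The target is again set by a prepared control, and if preparation causes part of the disorder, the remaining abnormality disappears from view. Surgical exposure stands where the insertion did, and threshold testing where genotyping did. Partial relief could thus be reported as complete.

At two weeks, shams can still be hyperalgesic on the operated side despite passing both tests. Because laboratories report mixed results, verify recovery against naive rats. Preoperatively and at the endpoint, score reactions from 0 (none) to 4 (licking or biting) across 0.008 to 100 g. Integrate scores in excess of 1.2 from the preoperative threshold upward. Call sham sensitivity normal only if the confidence interval rules out a meaningfully larger change in area than naive rats show.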